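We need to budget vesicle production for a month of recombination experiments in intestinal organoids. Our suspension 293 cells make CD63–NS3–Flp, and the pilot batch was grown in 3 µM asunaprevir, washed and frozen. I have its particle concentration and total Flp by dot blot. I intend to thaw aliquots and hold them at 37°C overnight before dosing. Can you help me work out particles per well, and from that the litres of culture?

Make a new pilot without asunaprevir before budgeting. Your dot blot counts anchored and soluble Flp together, and an inhibited batch will be almost all anchored. Overnight warming will not change that, nor will three days. Without inhibitor, cleavage appears gradual enough to let some fusion load before its cargo is released.

Collect at 48 hours, purify in the cold and freeze directly. Run a western blot with known amounts of Flp, using the old batch to locate the fusion. Quantify the lower, free band, and verify that it is protected from proteinase K except in detergent. Divide its amount by the particles loaded in the lane.

Titrate this batch on the organoids to find the free Flp needed per well. Entry is a separate hurdle, so test an escape enhancer such as chloroquine near 50 µM, checking toxicity.

Particles per well equals required free Flp divided by free Flp per particle. Multiply by your wells and divide by particles recovered per litre. Experience so far covers only Cre, so confirm Flp release before scaling up.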